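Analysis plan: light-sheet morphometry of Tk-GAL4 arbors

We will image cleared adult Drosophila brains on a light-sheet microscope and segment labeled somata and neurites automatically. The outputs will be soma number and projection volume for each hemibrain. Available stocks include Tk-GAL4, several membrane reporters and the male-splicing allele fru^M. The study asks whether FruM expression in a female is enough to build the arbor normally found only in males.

Primary comparison. Sufficiency will be judged in fru^M/fru^4-40 females. Daughters from a simple cross of fru^M to a reporter stock are fru^M/+ and specify these neurons incompletely, so their summed arbor volume could understate what FruM can build. Over the deficiency, cell number and gross morphology match those of males. The reason is unresolved, and both genotypes have one FruM-producing copy. We will therefore group animals by sex and both fru alleles, and never pool them as carriers.

Stocks. We will first introduce fru^4-40 into the reporter stock, recombining it with third-chromosome transgenes where necessary.

Other groups. Males of genotypes +/+, +/fru^4-40 and fru^M/fru^4-40 will reveal effects of the alleles themselves. Females lacking fru^M will provide the baseline, and fru^F/fru^4-40 males will test necessity. We will analyze fru^M/+ females separately, estimating their deficit in a pilot.

Labeling. Where segmentation requires sparser expression, we will use Otd-nls:FLPo with a FLP-dependent reporter. The fru^FLP knock-in is excluded because it is hypomorphic and can stand in for neither a wild-type allele nor the deficiency. Cell identity will rest on projections and FruM staining.

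Counts. An observer blind to genotype will review each segmentation and log dim somata, because a neuron below the software's threshold may still be present. Counts per hemibrain will be averaged within each fly and compared by ANOVA with Tukey's test.

Morphology. Traced neurons will be registered to a standard brain, and the volumes of their main projections will be compared across the same groups.

Interpretation. A deficit confined to fru^M/+ females will be attributed to the allele combination. One that persists over the deficiency will prompt tests of doublesex. Conclusions will cover only the anatomy of this cell class, since dsx-dependent populations such as P1 are not masculinized this way and a male-like arbor does not ensure male-like aggression.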